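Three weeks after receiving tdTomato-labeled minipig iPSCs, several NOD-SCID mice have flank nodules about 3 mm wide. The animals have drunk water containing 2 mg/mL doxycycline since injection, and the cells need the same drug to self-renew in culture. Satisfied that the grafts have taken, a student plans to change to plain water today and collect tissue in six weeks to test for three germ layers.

A hasty negative from this plan could mistake loss of the graft for inability to differentiate.

**1. Why is successful engraftment not enough?**

An established nodule may still rely on the induced factors. Without them, it can lose half its diameter in a week. Since spherical volume scales with diameter cubed, only an eighth would remain, and a 3 mm nodule has little to spare.

**2. What should the student do instead?**

The student should continue dosing until each tumor is nearly 10 mm wide, perhaps seven weeks after injection, while respecting humane endpoints. Plain water and daily measurements follow. Tissue is taken on day seven, or as soon as the width halves or reaches 5 mm, without waiting for regrowth. These timings have narrow support, so any longer withdrawal needs a pilot in extra animals.

**3. What can such an early sample show?**

Histology combined with staining can already reveal βIII-tubulin, smooth muscle actin and SOX17 in tdTomato-positive cells. That demonstrates three-lineage differentiation after transgene-supported growth, although it does not prove complete reprogramming.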